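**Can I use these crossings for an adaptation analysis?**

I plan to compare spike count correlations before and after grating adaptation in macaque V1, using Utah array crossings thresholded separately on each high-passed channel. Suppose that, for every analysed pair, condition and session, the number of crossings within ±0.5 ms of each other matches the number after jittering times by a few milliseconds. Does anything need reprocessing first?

**Best answer:** No. Reprocessing matters when many crossings on separate electrodes coincide within ±0.5 ms, as happens with unwhitened Utah recordings in macaque V1. Correlations are then broadly higher, and the remedy is to whiten the continuous voltages across channels before thresholding.

Your jitter comparison puts every pair at chance, so there is no excess to remove, whatever might cause one elsewhere. Keep your crossings. Count them in a fixed window, compute each pair's Pearson correlation across repeats of the same stimulus, and compare the values before and after adaptation.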